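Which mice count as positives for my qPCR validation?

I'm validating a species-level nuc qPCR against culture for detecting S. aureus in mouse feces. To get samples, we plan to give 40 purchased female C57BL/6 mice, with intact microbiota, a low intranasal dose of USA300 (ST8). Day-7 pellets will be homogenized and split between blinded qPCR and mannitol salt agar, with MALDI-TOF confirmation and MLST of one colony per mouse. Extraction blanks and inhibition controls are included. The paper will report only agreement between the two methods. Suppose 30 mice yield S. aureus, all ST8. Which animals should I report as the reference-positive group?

Your paper asks whether two methods agree on the same homogenate, so the test for any complication is whether it changes what "positive" means for that tube.

The tempting grouping is by inoculation, since all 40 mice received the organism. But a low nasal dose into animals with intact microbiota won't necessarily establish carriage or put viable cells in a day-7 pellet. Calling all 40 positive would penalize the qPCR for correctly finding nothing in mice that weren't shedding.

Purchased mice can also arrive carrying their own S. aureus, and typing one colony per animal can't exclude a second strain. That would matter if you were claiming a USA300 colonization rate. Here, though, both nuc qPCR and MALDI-confirmed culture identify the species, so a resident strain is just as valid a positive. Finding ST8 throughout fits your inoculum, but your comparison doesn't depend on proving that origin, and baseline screening or an uninoculated group wouldn't reclassify anyone.

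Other mouse staphylococci, such as S. xylosus, can grow on mannitol salt agar and turn it yellow. That would contaminate a reference group defined by colony color, but MALDI-TOF separates them from S. aureus, and your MLST results corroborate the identification. The two methods also differ in what they detect: qPCR can pick up dead cells or numbers too low to plate, while culture can succeed where fecal inhibitors suppress amplification. Your blanks and inhibition controls address the technical artifacts, and any remaining disagreement is part of the result you set out to measure.

Report the 30 culture-confirmed mice as reference-positive and the other ten as reference-negative, whatever their qPCR results. Put all 40 in the two-by-two table and give positive and negative percent agreement with confidence intervals, the latter naturally being less precise with ten animals. I'm confident that is the right grouping, and your design needs nothing added.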